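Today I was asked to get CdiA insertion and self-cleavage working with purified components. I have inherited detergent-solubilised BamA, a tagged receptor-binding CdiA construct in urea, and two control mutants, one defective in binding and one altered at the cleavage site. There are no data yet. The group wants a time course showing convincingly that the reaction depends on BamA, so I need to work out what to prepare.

The natural first move is to borrow E. coli polar extract from BamA folding protocols. It sounds physiological, and it ought to keep background down. But what am I asking BamA to do? CdiA seems to use it as an anchor and do the inserting itself, so folding precedents tell me little. Extract, which has no lipopolysaccharide anyway, doesn't support detectable cleavage. I would lose the very thing I want to measure.

I need a saturated PC between C10 and C14, and DMPC is the strongest. Longer chains, double bonds, and short-chain PE or PG won't do. DMPC's thickness resembles the outer membrane's, though that explanation is unproven. My worry is that thin PC will admit CdiA unaided, but that should account for only a tenth or so, against seven-tenths or better with receptor. I can simply measure it.

I'll add 40 µl of sonicated DMPC in water (20 mg/ml) to 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, containing 0.03% dodecyl maltoside, and treat a BamA-free tube the same way. After five minutes on ice, each gets 8 ml of buffer without detergent and another 30 minutes in the cold. Then I'll pellet for two hours at about 250,000 × g, take the pellets up in 200 µl, and sonicate just until translucent.

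Reactions will contain about 2.5 µM BamA and 1 µM CdiA straight out of urea. I'll collect samples across four hours, holding 25 °C carefully because DMPC melts only a degree lower. From the N-terminal tag blot, I'll divide cleaved signal by cleaved plus uncleaved.

The binding mutant should resemble empty vesicles, and the cleavage-site mutant should stay whole. If the yield disappoints, I'll check carbonate-washed pellets, where most CdiA should be by 30 minutes. This guidance comes from one fragment, so if mine differs I'll compare lipids with and without BamA.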